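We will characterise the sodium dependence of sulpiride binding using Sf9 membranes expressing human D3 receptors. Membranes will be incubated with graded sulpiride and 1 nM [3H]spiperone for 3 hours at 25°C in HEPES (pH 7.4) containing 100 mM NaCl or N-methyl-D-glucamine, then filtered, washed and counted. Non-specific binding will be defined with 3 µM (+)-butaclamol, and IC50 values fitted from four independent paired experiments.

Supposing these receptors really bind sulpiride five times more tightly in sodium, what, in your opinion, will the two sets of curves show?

The expected result is two roughly parallel competition curves, with the sodium curve lying to the left. Each should fall from full specific binding to the butaclamol-defined floor, with a Hill slope near one.

An IC50 also depends on the radioligand, however, since it equals Ki × (1 + [spiperone]/Kd). At 1 nM, spiperone is probably above its Kd, so if sodium tightened its binding too, the stronger competition would hide part of the sulpiride shift. Erasing that shift would take more than a fivefold gain in spiperone affinity. Marked sodium dependence is characteristic of substituted benzamides such as sulpiride, whereas butyrophenones such as spiperone are largely insensitive. The correction factor should therefore be similar in both buffers and cancel in the ratio. N-methyl-D-glucamine keeps ionic strength matched, and three hours should be enough for equilibration.

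The straightforward expectation holds. Sulpiride's IC50 should be about fivefold lower in NaCl, a leftward shift of about 0.7 log units, with little change in slope or plateaus.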